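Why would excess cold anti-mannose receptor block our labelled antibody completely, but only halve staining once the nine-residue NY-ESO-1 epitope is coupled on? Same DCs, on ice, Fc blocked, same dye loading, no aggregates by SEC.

Most likely the peptide adds binding that doesn't involve mannose receptor, as some coupled minimal epitopes do even on ice. To check yours, stain receptor-negative cells, or use an isotype carrying the same peptide. Then preincubate for 15 minutes with 15 µM free peptide plus cold antibody. Losing the remaining signal points to saturable peptide binding. Otherwise, consider these:

1. If it's 157-165, it is hydrophobic and contains a cysteine, and SEC wouldn't reveal sticky monomers. Reduce loading to one or two peptides and use a PEG linker.
2. Free thiols or leftover maleimides could react with surface proteins. Cap thiols with iodoacetamide or quench maleimides with cysteine in separate aliquots, desalt and restain.
3. Competition may be insufficient if peptide contacts strengthen receptor binding. Preincubate with 100-fold excess cold antibody and keep it present.

Meanwhile, titrate down in 2% BSA and count only receptor-blockable staining as targeting. If peptide binding persists, try a longer peptide with soluble flanks, a genetic antigen fusion or the C165A analogue, then recheck blockade and T-cell recognition.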